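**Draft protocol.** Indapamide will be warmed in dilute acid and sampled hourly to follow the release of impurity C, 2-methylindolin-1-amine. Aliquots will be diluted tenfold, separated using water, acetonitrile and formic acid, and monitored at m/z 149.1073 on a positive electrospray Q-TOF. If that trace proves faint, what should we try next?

**Comments.** The readout presumes that a reactive product stays intact while being measured. Measurement can itself turn one form into another. PCR of unspliced plant bZIP60, for example, yields a little apparently spliced product, probably because a folded region is miscopied.

Here the amine can lose two hydrogens, plausibly by oxidation in the source, so a faint trace could understate its release. Unlike the small PCR artifact, [M+H−2H]⁺ can be the dominant signal, though the evidence is limited.

1. Extract 147.0917 ± 0.003 as the primary trace, retaining 149.1073 as weak support.
2. Confirm the choice with fresh standard spiked into diluted hydrolysate.
3. Identify peaks by retention time against impurity C and, if available, 2-methylindol-1-amine. That degradant's protonated ion has the same formula as the primary ion.
4. If the amine is still missing, search for further oxidation at 145.0760 and for the partner acid at 233.9633 in negative mode before ruling out hydrolysis.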